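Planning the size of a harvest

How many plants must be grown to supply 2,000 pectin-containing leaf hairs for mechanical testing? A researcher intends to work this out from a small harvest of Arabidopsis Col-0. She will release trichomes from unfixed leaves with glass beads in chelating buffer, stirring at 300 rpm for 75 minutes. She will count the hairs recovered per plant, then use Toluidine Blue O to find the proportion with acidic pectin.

The number of plants is 2,000 divided by the product of hairs per plant and the positive fraction. That fraction must come from a stain lasting at least an hour. At five minutes, most stirred Col-0 trichomes have little or no colour even though pectin is present. Using that count would shrink the denominator and greatly inflate the sowing.

Combine 20 µL each of suspension and aqueous dye, for which 0.02% (w/v) is a customary starting strength. After an hour in the dark at room temperature, divide the pink-purple hairs by all hairs seen under brightfield. Release the main harvest in the same way as the small one.

A student asks, "Does anyone know why stirred hairs take so long?"

The explanation is still unsettled. Vortexed hairs mostly colour within five minutes, perhaps because injury lets dye enter. Another possibility is that prolonged contact with chelator removes or changes some pectin in stirred hairs. The longer incubation reveals pectin whichever is right, so calculate the sowing from the one-hour count.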